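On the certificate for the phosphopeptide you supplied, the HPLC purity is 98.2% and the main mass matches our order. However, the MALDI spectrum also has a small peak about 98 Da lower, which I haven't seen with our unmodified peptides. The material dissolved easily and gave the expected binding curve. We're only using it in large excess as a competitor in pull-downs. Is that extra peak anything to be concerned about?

No, that peak is nothing to worry about for your pull-downs. A loss of 98 Da corresponds to phosphoric acid, which phosphoserine and phosphothreonine peptides readily shed inside the MALDI instrument. Your unmodified peptides have no phosphate to lose, which is why you haven't seen it before. In reflector mode the peak can look broad or sit slightly away from its calculated mass, and its height doesn't tell you how much of anything is in the vial.

A trace of the same elimination product can form during synthesis, but the HPLC purity and your binding curve both argue against a meaningful amount. It would also be expected to bind poorly without its phosphate, so it should make no practical difference when the competitor is in large excess. If you ever need to distinguish the two for quantitative work, LC-MS will do it, because a real impurity normally elutes separately while an instrument fragment coincides with the main peptide.

You can carry on using it as planned. Store aliquots at −20 °C or below, avoid strongly alkaline solutions, and include phosphatase inhibitors when working in lysate. It is also worth checking that a concentrated stock doesn't lower the pH of your binding buffer, since residual TFA can weaken binding and mimic competition.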